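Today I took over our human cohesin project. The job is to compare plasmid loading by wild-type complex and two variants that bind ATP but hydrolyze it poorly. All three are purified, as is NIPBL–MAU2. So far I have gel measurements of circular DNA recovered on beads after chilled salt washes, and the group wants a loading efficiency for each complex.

Normally I would count salt-resistant circles and confirm by cutting, but DNA enclosed between loader and SMC3 before hydrolysis could pass both tests, flattering my variants. I need warm salt to remove that intermediate while sparing loaded rings. I will give half of each washed sample 60 minutes at 32°C in 500 mM NaCl without nucleotide, ice the rest, and rewash. Efficiency is twice the warm-retained DNA over input, compared with no-nucleotide background. These conditions come from fission yeast, so I will first find when an ADP·BeF₃ control levels off while wild-type ATP signal persists.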